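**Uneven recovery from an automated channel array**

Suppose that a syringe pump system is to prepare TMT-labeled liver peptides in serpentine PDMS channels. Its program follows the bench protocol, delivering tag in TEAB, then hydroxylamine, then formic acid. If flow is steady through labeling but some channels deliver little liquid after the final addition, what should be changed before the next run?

Look for bubbles and darkened channels. Hydroxylamine and formic acid produce both when they meet in PDMS, and bubbles can stall flow. The effect is known in one chip design, and although its extent in serpentine arrays is uncertain, they should not be presumed exempt.

Leave the TEAB alone, tempting as it is to blame bicarbonate. Switching the quencher to Tris prevents these symptoms with that buffer and 5% formic acid still in use. Replace the hydroxylamine syringe with Tris, and set a pause of about an hour between quencher and acid.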